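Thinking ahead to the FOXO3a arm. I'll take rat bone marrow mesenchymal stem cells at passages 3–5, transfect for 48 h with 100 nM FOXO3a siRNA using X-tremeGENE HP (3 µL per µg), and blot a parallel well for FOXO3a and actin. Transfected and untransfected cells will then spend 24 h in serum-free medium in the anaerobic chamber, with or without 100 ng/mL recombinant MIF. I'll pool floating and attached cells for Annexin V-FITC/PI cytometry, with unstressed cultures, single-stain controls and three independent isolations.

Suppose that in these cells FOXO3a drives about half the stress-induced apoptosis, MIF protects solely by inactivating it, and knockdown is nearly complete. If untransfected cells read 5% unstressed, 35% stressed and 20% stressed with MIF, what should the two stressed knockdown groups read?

Let's first take off the baseline. Stress moves us from 5% to 35%, adding 30 points. FOXO3a drives half, or 15 points, and MIF removes exactly 15. So MIF is already eliminating essentially the whole FOXO3a contribution, and knockdown should remove that same portion, leaving MIF nothing further to act on.

Could transfection itself distort this? Reagent plus 100 nM siRNA can stress cells, and we are comparing against untransfected ones. To hide the benefit of knockdown, it would have to add about 15 points of death. In cultures that look healthy after 48 hours, a few points is a more likely rough estimate, and that would lift both knockdown groups together.

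We might also wonder whether transfection blunts the MIF response nonspecifically, which would make the groups match for the wrong reason. It would have to nearly abolish that response, and we have no particular reason to expect this. Nor would blunting alone explain a fall from 35% to 20% without MIF. Non-targeting siRNA, with and without MIF, would let us demonstrate specificity, and should read near 35% without it and 20% with it.

So we expect about 20% Annexin-positive cells in both stressed knockdown groups, with or without MIF. Residual FOXO3a or mild transfection toxicity might put us in the low twenties, but the pattern holds: knockdown reproduces MIF's protection, and adding MIF gives essentially no more.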